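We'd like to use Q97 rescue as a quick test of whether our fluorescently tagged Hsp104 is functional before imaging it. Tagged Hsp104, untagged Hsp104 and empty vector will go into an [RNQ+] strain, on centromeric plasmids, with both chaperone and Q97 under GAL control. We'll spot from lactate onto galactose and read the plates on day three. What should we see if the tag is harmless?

Your test asks a protein to counter a challenge that begins while the protein itself is only starting to accumulate. If the challenge moves faster, active and inactive versions both score near the floor, and the assay can barely separate them.

Since Q97 aggregation is nearly complete about six hours after induction, even untagged Hsp104 may give you just a few dispersed colonies. A harmless tag would look the same, and you might rebuild a perfectly good fusion.

For a readable comparison, grow part of all three cultures overnight in selective medium containing 2% galactose, then match densities and spot tenfold dilutions. Untagged Hsp104 rescues uniformly after this, probably because cells gradually shed their Rnq1 seeds and grow out, while vector remains inhibited. A fusion that retains this activity should resemble the untagged protein. Keep the direct spots as well, and count their colonies over several transformants. If they recur with the fusion but not with vector, they are further evidence that it suppresses Q97, but confirm chaperone function separately, for example by restoring thermotolerance to an hsp104 deletion strain, because a defective fusion can also rescue by inhibiting native Hsp104 and curing [RNQ+].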